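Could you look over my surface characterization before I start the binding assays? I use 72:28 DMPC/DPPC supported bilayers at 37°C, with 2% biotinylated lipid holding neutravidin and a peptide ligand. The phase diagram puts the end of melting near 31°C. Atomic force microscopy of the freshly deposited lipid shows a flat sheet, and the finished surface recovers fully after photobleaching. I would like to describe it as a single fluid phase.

Repeat the imaging with the protein attached. This close to melting, neutravidin binding can apparently create gel nanodomains that neither the diagram nor a bare scan reveals. Recovery stays complete because anchors move around them.

At 37°C, image 3 µm fields, couple neutravidin at your assay loading for an hour, and image again. Then compare diffusion against coated pure DMPC, matching support, anchors, loading and temperature. New patches and reproducibly slower diffusion suggest gel within connected fluid, though that identity remains an inference. If you find them, increase the DMPC fraction and recheck.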